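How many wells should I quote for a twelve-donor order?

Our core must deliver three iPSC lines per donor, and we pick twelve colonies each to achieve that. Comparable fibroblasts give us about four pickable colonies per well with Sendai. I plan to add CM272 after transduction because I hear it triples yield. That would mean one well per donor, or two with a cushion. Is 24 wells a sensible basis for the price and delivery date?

Quote for Sendai without CM272, because the treated wells might deliver no lines at all.

Use wells per donor = colonies needed ÷ untreated colonies per well. That gives 12 ÷ 4 = 3 wells each, or 36 altogether, before your usual allowance for difficult donors. Keep your normal delivery date.

The rough tripling applies to lentivirus, with a similar benefit for episomal plasmids. Sendai has to keep copying its RNA, and CM272 activates interferon response genes that probably shut this down. Once the factors disappear, more accessible chromatin is useless. Your cushion covers a modest shortfall, whereas this failure would affect every treated well together, and you might wait a month to discover it.

If you want the drug in an integration-free service, establish an episomal workflow, treat after transfection, and price it from its own yields.

The warning rests on little evidence, and the mechanism is unconfirmed. You can check it outside the order with three treated and three vehicle wells, measuring first-week vector RNA and viability and day-30 colonies. Promise the client nothing from those wells.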